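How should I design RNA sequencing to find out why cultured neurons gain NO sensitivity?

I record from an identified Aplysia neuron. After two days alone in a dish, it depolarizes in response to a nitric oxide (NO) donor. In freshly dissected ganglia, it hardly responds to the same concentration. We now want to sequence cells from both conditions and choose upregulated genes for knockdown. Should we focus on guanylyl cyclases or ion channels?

A gene list from that comparison could be credited with a gain in sensitivity that never happened. Culturing changes many transcripts, so you will find candidates regardless. Yet the neuron in the ganglion may be fully sensitive and already responding maximally to NO from its neighbors. Isolation would reveal the donor response simply by removing that supply.

Before sequencing, see whether shutting down NO production makes fresh ganglia respond.

1. Look for NO synthase in nearby cells, using staining or published maps. Count cells with no connection to yours, since NO crosses membranes.

2. Divide ganglia between inhibitor and vehicle incubations of equal length. Begin with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, adjusting the time until any recovery stops growing. The aim is to stop synthesis while leaving NO's targets working.

3. Give both groups, and cultured cells, an identical donor dose. The donor releases NO without the enzyme.

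4. Measure voltage between spikes beforehand and at set times, say 30 seconds and 3 minutes. Take after minus before, and test the inhibited group directly against vehicle. This is the comparison that matters most.

5. Check that inhibited cells start out more negative, and that an NO scavenger shifts untreated cells the same way.

Avoid substituting low-calcium saline or cadmium. These can disturb both NO synthesis and the calcium-activated potassium channels through which NO can act.

If fresh ganglia regain a response near the culture size, the sensitivity was there all along, and your screen needs a different question. If they do not, check the completeness of inhibition, drug access and opposing synaptic input. A culture-induced change becomes worth sequencing as those explanations fall away.

The evidence for this masking comes from one snail cell type, with saturation inferred, so let your own recordings decide whether it applies.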